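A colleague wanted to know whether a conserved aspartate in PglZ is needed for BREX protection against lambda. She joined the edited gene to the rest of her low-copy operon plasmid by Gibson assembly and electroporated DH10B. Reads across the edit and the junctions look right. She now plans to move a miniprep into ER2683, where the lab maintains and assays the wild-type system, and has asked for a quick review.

The DH10B step needs changing. Active BREX can be poorly tolerated in a cloning strain, which may favour plasmids disabled anywhere in the operon. Her reads could miss such damage, and she would then blame the aspartate substitution for lost protection. Moving the miniprep cannot repair it. She should transform fresh assembly straight into ER2683, which already maintains her working system, and sequence several plasmids completely. Support for this host effect is narrow and its mechanism is untested, but fully sequencing her present clones will show whether they are damaged.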